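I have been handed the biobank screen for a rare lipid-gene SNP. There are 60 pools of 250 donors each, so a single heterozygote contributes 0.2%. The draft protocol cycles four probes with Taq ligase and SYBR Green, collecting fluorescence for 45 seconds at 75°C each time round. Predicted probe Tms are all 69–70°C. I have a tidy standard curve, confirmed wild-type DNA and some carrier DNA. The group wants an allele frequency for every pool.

If I run this as written, I could report single-carrier pools as empty. I am tempted to count those 45 seconds as mere observation, since the probes should have melted. But the ligase is still active, and fleeting contacts with wild-type template or other probes probably let it make false product, which then amplifies. Even ten surplus seconds can cost about threefold in both detection and quantification. My tidy curve would not warn me.

My priority is therefore the shortest read that gives dependable fluorescence. I will try 15, 20 and 30 seconds alongside the present setting. The mechanism is unproven and the size of the effect may differ for my SNP, so I need that check.

I will also reorder one probe per strand, trimmed to a Tm of 65–67°C. Its partner stays at 69–70°C, and the joined product must melt at least 10°C higher.

For even input, I will take the region to PCR plateau, clean up with exonuclease I and phosphatase, heat-inactivate them, and dilute 200-fold. I will set up on ice and begin with six seconds of ligation at 54°C. From a melt curve I will pick the highest read temperature that leaves product double-stranded, then try a degree either side, because reading slightly cool can increase scatter.

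Every setting gets frequency standards and about 25 wild-type samples. I will fit Ct = a + b × log10(frequency), take the wild-type mean m and standard deviation s, and compute 10^((m − k × s − a)/b). Using k = 3 gives detection, and k = 10 gives quantification. I will keep whichever setting gives the lowest limits.

Finally, known genomic mixtures must give a slope near one and an intercept near zero for estimated against true log frequency. Pools between the two limits will be reported as detected but unquantified. Any later timing edit means measuring both limits again, and new enzymes can wait.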